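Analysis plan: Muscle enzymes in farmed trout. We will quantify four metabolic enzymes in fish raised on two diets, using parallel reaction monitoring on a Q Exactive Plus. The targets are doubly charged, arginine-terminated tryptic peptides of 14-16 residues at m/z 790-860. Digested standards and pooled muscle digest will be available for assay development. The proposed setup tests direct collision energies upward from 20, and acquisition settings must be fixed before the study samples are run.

The starting energy was reviewed against the size of the targets. On this instrument, a search beginning at 20 misses the optimum for doubly charged, arginine-terminated peptides of 7-9 residues near m/z 415-460, which usually peak at 10-12. Our precursors all lie at m/z 790 or above. Peptides this large generally need about 25 or more, so the proposed series approaches their optima from below and needs no extension to the instrument minimum.

We will inject about 50 fmol of standard per run and increase the energy in increments of 2 until each peptide's response has clearly passed its peak. Response will be defined as the combined area of the ten strongest fragments. A separate normalized collision energy series will include the customary value of 27, which will be retained for any peptide that gains nothing from another setting.

Fragments will be screened for interference in the pooled muscle digest, and both diet groups will be acquired with identical final settings. The search will start at 20 as proposed.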